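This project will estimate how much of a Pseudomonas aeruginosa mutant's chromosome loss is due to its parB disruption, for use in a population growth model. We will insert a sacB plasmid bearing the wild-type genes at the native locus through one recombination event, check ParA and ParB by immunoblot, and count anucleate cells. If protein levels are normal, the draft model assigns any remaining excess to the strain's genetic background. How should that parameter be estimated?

The background term will come from a restored strain whenever the integrant rescues incompletely. Such integrants can retain segregation and motility defects despite normal blots, whereas completing the exchange corrects both. Although that failure rests on one unquantified observation, it would inflate our background estimate.

We will select plasmid excision on sucrose, confirm the wild-type locus by PCR and sequencing, and count about 5,000 revertant cells alongside wild type in the same medium and growth phase. We will include a background term only if the revertant's anucleate frequency exceeds that of wild type.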